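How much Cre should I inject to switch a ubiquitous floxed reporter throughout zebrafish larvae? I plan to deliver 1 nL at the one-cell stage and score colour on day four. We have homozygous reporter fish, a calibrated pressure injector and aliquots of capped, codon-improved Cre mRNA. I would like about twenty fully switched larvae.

Best answer: You are giving one dose that must act throughout a dividing embryo, so ask whether anything renews the enzyme. When nothing does, amounts that suit a template can fall far short. That is probably why TAT-Cre protein needs about 1 ng per zygote and does nothing visible at 100 pg.

Your aliquots, however, contain mRNA. The embryo translates each molecule repeatedly, so the shortfall that affects ready-made protein doesn't arise, and an ordinary mRNA dose is right.

Load 300 ng/µL and inject 1 nL into the yolk, giving 300 pg. Expect roughly 60% of embryos to be healthy and about 80% of those to convert fully, so sixty eggs should cover your needs. On day four, keep the larvae with even new colour and none of the original.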